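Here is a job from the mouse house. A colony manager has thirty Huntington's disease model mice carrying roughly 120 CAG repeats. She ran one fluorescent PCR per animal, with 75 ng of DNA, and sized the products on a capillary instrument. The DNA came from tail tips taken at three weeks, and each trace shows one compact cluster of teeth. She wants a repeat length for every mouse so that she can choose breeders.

Find the tallest tooth in each cluster and convert its size to repeats. Subtract the flanking length, divide by three, and calibrate against a control of known repeat number, because these fragments migrate differently from the size ladder. That gives her the inherited length, and the reactions she already has are enough.

When would you need more? Think of an old animal's brain, where the expanded signal is spread thinly over many lengths. A small hump there may descend from only a few successfully amplified molecules, and it can move or change height in the next tube. Listing such humps requires several independent PCRs per animal.

But her DNA comes from weanling tails, and each trace has one narrow mode. Nearly all the templates have about the same length, so it hardly matters which ones amplify first. The neighboring teeth are mostly ordinary stutter, with a standard deviation of around two repeats at this size.

She should check her ladder and blank as usual, record one length per mouse, and set up her pairs.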